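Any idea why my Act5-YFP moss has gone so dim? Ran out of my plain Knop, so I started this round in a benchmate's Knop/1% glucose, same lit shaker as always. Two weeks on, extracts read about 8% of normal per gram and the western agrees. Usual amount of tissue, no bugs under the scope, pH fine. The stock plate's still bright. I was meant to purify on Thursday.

The glucose is much the likeliest cause. Act5 is called constitutive, but two weeks in 1% glucose can eliminate most of the product even though the moss grows normally. The medium is the one thing you changed, the bright plate suggests the line is fine, and the western shows there really is less YFP in the extract. I'd consider three explanations, in this order.

1. Sugar itself has lowered the yield. Whether it reduces expression or speeds protein loss is unclear, but either way, keep production cultures in plain Knop.

2. The glucose was autoclaved with the salts, producing breakdown products that stress the moss. Ask how it was made and look for a yellow tint. If you ever need sugar, add it filter-sterilised after cooling, though that won't prevent the effect of sugar itself.

3. Your benchmate's Knop differs in something else, such as nitrogen source or trace elements. Compare recipes and remake yours from your own stocks.

Make plain Knop today, wash most of the dim tissue, blend it lightly and resuspend it at your usual density. Start fresh cultures from the bright plate too, since those are your dependable fallback. Check the washed tissue on Wednesday against the plate at identical exposure, looking especially at new tips, and read an extract before committing to the prep. Measure total soluble protein as well: if that is also down per gram, poor extraction or protein-poor tissue is contributing.

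To confirm the cause, grow small flasks from the plate in your Knop, your Knop with 1% filtered glucose, and the borrowed medium for a full two weeks, since the loss may not show after one. If both sugar flasks dim, it's the glucose. If only the borrowed one does, it's the recipe or autoclaving. If all three do, check the shaker's lights and temperature.

I'd plan on moving the purification back two weeks or so, because recovery probably needs new growth. Try 10 µM of the auxin NAA in one fresh sugar-free flask, as it can raise Act5-driven yield within a week. If Thursday is fixed and a little protein will do, purify from what you have, expecting about a twelfth of your usual yield and using less resin to keep the background down.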